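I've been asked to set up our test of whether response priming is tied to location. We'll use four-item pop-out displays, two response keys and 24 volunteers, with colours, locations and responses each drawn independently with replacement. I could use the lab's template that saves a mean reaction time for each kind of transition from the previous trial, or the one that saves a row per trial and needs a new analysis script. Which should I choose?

The obvious fear is that volunteers will learn to predict the next key, but independent draws leave nothing to learn. I'm more struck by how the first template reduces a whole history to its final step. That is adequate for a general claim only if earlier steps behave the same way, and the reduction destroys the means of checking.

Here I have a reason to doubt that they do. The last response can prime only its own location, while responses from two or more trials ago give some benefit at others. I know of no established mechanism, and the evidence is narrow. Still, the transition means could show perfect specificity, we'd publish it, and any delayed transfer would be unrecoverable.

I'll save every trial, then, and test specificity over several lags. The script will label lags one to eight before removing errors, recording whether response and colour match, and whether the current target's location held a target, a distractor or nothing. All lags go into one mixed regression. I'll commit now to lags two to five as my older window, and compare its different-location benefit with lag one's.

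I'll also fit three whole-history models per person, with transfer complete, absent or falling off with distance, and compare their AIC. We won't claim strict specificity unless both the recent and the older estimates rule out a meaningful benefit.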